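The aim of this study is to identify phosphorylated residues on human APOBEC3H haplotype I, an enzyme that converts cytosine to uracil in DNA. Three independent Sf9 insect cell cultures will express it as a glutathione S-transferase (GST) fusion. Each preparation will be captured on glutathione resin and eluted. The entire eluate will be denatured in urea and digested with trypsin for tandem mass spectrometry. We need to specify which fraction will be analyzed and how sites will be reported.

The eluate will be the analytical sample. The choice of fraction matters when this Sf9 fusion is tested for DNA editing, because it works while attached to glutathione resin and has no detectable activity once eluted. Our measurement, however, begins by unfolding the protein and cutting it into peptides. Identifying those peptides requires no catalysis by APOBEC3H, so standard elution is appropriate.

Each eluate will be quantified, denatured, reduced, alkylated and digested according to the facility's normal procedure. Spectra will be searched against the fusion protein, the host proteome and common contaminants, with phosphorylation allowed on serine, threonine and tyrosine. Peptide identifications will be filtered to a 1% false discovery rate using a decoy database.

A site will be assigned to a single residue only when fragment ions distinguish it from neighboring candidates. We will report sequence coverage and the number of preparations supporting each site, and describe the findings as modifications of the eluted, insect-expressed protein. All three preparations will be eluted in full and sent for digestion.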